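Ordinary heating or freezing can silence one component while a sample seems intact. Today's reading gave me two examples. A yeast catechol-cleaving enzyme can lose all activity when frozen, though the purified protein keeps for weeks in a refrigerator. The mechanism is unknown, and the gene ends up looking wrongly labelled.

The bacterial protein ComFC can vanish from an antibody blot when the extract gets its standard boil, possibly because it aggregates. The protein used to check loading looks normal, so nothing warns of trouble. Both are false negatives produced by habitual handling.

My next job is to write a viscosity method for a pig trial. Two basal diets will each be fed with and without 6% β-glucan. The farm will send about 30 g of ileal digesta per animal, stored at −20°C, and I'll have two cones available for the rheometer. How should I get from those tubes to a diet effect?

I too would be trusting treated material to behave like fresh, when its components needn't tolerate the treatment equally. Thickening is my counterpart of the activity or the band. Freezing can hide just about all that β-glucan contributes, probably by aggregating it, and I'd report four equivalent diets.

The protein remedies omit the harmful step. My tubes will arrive frozen, so I need a fact peculiar to this material: heat brings out the hidden viscosity. I'll spin at 12,000 × g for 10 minutes and read each supernatant unheated and after 10 minutes sealed at 80°C, mixed and cooled, always at 20°C and 129 s⁻¹. My cone must allow for a hundredfold rise or more. Controls get heated too, since they roughly double, and I'll subtract heated control from heated treatment within each basal diet.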